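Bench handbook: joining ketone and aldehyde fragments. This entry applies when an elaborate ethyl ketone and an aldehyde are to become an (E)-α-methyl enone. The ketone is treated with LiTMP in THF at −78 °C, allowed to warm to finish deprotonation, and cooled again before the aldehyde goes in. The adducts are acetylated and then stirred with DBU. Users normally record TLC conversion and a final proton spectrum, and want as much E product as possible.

The unspecified warming step can decide the final alkene geometry.

1. After 30 minutes at −78 °C, warm only to −50 °C for 20 minutes, because exceeding −30 °C can produce about 25% Z.
2. Record the internal temperature, because the bath reading can hide an overshoot.
3. If it passed −30 °C, repeat colder or plan an isomer separation, because recooling and excess DBU cannot be trusted to restore selectivity.
4. For new ketones, compare temperatures on a small scale through to the crude enone's NMR spectrum, because the evidence covers few substrates.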